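Living systems clear substances and compensate for disturbances, so early effects can fade before they are measured. Manganese injected into mouse cortex brightens some distant regions on MRI within hours. By the next day they have dimmed, probably because removal outruns supply, and a late scan understates those connections.

Gene induction offers a second case. An inhibitor of protein synthesis initially restrains certain transcripts, but they later recover, probably through stress signals and loss of repressors. Sampled only then, they appear to have been unaffected all along.

Exercise

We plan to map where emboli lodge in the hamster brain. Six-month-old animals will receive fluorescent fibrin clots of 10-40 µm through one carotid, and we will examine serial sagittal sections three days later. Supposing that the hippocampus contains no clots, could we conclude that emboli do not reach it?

Solution

No. Arrival is being inferred from what survives a long, unobserved wait, during which removal can empty a site. The clots correspond to the manganese, and the hippocampus to a region that may already have dimmed. Any clearance would make it look spared.

For hamsters this is a suspicion, since the speed cannot be deduced. In rats, such clots can be undetectable in vessels and parenchyma within 24 hours, whereas in mice some remain for days. Preparation may contribute to that contrast.

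Settle it by collecting hamster brains immediately and at 1, 3, 6 and 24 hours, as well as on day three. Co-inject a low, known dose of non-degradable beads in a second colour to verify delivery. If clearance is responsible, hippocampal clots should appear early and then decline relative to beads. Draw the map from the earliest brains.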